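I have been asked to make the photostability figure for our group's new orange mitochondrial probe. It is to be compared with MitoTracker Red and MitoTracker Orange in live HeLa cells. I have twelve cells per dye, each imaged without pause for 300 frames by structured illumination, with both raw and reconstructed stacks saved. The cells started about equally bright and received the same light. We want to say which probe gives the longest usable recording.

Usable has to mean still in mitochondria. Illumination can drive these dyes into the endoplasmic reticulum, and subtracting cell-free background leaves that fluorescence in. A whole-cell trace may therefore climb at first and put the probes in the wrong order.

The essential job is a new mitochondrial mask at each time point, made by Otsu thresholding a gently smoothed duplicate, with one rule for all probes. I must check early, middle and late masks, and cut the curve short if they pick up reticulum or miss faint mitochondria.

On averaged raw images, I will subtract each frame's background from the mean inside the mask and divide by the first frame's corrected value. That curve goes next to its whole-cell counterpart, labeled with frames to 20% loss and final retention. It reflects bleaching, leakage and swelling together.

A second panel gets the background-corrected ratio of cytoplasm outside a dilated mask to mitochondria, where a rise suggests leakage. A third gets frames until mitochondrial full width at half maximum reaches 125% of baseline in the reconstructions. The mask and ratio are only working conventions, so I will see whether nudging the threshold changes the winner.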